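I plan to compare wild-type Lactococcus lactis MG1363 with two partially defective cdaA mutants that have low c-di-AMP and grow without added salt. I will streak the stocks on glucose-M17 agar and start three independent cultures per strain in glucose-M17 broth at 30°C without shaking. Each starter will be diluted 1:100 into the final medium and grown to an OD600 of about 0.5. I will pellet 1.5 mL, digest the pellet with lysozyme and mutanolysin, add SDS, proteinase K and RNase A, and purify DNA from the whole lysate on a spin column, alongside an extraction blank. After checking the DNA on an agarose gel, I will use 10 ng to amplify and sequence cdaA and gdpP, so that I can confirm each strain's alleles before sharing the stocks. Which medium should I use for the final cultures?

Low c-di-AMP loosens control over potassium and compatible solute uptake, and M17 supplies plenty of osmolytes. A severely defective cdaA strain could therefore swell and lyse in it, leaving suppressors to take over. That would matter here, because restoring cdaA function or inactivating gdpP are obvious escape routes, and those are the very genes I am sequencing.

My mutants are only partially defective, though, and grow without added salt, so I expect much weaker selection. They will also have grown on glucose-M17 as colonies and starters already. Going from a 1:100 dilution to an OD600 of 0.5 adds only four or five doublings, too few for a rare suppressor with a modest advantage to take over. Changing the medium at that point would not undo anything selected earlier, and a suppressor arising in one starter should show up as disagreement among the three independent cultures.

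Fragile cells could also cost me DNA. Any that burst in the broth will release it into the supernatant I discard, but 1.5 mL at this density should still give a pellet of a few hundred million cells. That represents hundreds of nanograms at least, and I need ten. If the mutants burst early during the lysozyme and mutanolysin digestion, their DNA stays in the tube, since the whole lysate goes onto the column. Serious degradation would show on the gel, and the blank covers DNA introduced with the reagents.

The medium might well shift the c-di-AMP pool, and a defined recipe would be worth considering if I were measuring that. Here the readout is a sequence, which does not depend on the size of the pool at harvest. Medium components that could inhibit PCR should leave with the supernatant and column washes. Added salt would protect against a problem these strains do not appear to have, while a defined medium would ask them to adapt to something new for no gain.

I am confident that ordinary glucose-M17 without added salt is the right choice, and I will use it for the final cultures of all three strains.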